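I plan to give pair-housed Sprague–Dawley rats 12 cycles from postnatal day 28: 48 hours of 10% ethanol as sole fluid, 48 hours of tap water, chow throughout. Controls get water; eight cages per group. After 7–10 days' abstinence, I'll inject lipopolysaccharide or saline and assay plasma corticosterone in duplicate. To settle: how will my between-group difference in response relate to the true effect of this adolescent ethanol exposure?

The obvious reading is that the lipopolysaccharide-minus-saline rise in corticosterone in ethanol rats, minus the same rise in controls, estimates the effect of the exposure.

That could be undone if rats refused the solution enough to become dehydrated and underfed, since sustained deprivation during growth can alter the adrenal stress response. However, rats generally accept 10% ethanol when it is their only fluid, with a modest dip in intake, mostly early on. Chow is always available, ethanol supplies some calories, and every two-day exposure is followed by two days of water in which to catch up. Any acute effect of thirst on corticosterone will be long gone after 7–10 days. A growth deficit large enough to reset the response is therefore unlikely, and routine body weights will document this.

The obvious reading holds. The between-group difference should reflect the true effect of this drinking regimen, within sampling error. I will average the assay duplicates and report the exposure-by-challenge interaction with its confidence interval, including cage as a random effect.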